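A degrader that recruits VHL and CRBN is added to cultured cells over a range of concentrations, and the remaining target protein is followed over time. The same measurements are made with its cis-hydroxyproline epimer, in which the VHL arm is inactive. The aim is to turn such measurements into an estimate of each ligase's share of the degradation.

Estimate the shares by giving the unchanged parent to matched wild-type, VHL-knockout and CRBN-knockout cells. The reason follows from how the curves arise.

Suppose the target is made steadily, turns over with rate constant b, and undergoes induced degradation with rate constant k. The fraction remaining obeys dF/dt = b − (b + k)F, giving

F(t) = 1 − Dmax × (1 − exp(−λt)),

where λ = b + k. When natural turnover is slow, λ approximates k.

For independent ligases, k = kVHL(X) + kCRBN(X), where X is intracellular exposure. The epimer yields kCRBN(X′), changing two things at once. If X′ exceeds X, it can equal or surpass the parent even though kVHL is large. Deleting VHL removes that term while keeping the molecule fixed.

1. Fit the parent's time courses in all three lines. Lacking knockouts, pretreat with 20 µM VH298 or pomalidomide, verifying blockade with a single-ligase degrader.

2. Plot λ against concentration, discard hook-effect doses, and take the plateau, λmax. If the knockout plateaus sum to the wild-type plateau, VHL's share is approximately λmax(CRBN knockout)/λmax(wild type), and CRBN supplies the rest. Compare potency too. VHL offers no detectable benefit only if its removal alters neither measure.

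3. Overlay parent and epimer in VHL knockouts. Only kCRBN remains, so a stronger epimer has an advantage that also distorts the wild-type comparison.

4. Probe exposure through CRBN tracer displacement, calculating R = IC50(live)/IC50(lysed). Matching lysed values and a reduced R for the epimer suggest X′ > X. Read before and after your degradation time point, because gaps can grow.

5. Confirm that degradation disappears for the epimer in CRBN knockouts, the N-methyl glutarimide analog in VHL knockouts, and the doubly disabled analog everywhere. Measure protein, since inhibition alone can reduce viability.

Support for the exposure effect is narrow and indirect, so let step 4 determine it for your compounds. Repeat across clones, whose differences can inflate knockout shifts.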